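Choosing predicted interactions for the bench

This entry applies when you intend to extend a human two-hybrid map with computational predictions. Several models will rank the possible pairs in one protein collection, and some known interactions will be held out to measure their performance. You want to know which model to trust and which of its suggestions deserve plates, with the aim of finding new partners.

Most people would rank all pairs together and assay the winner's top list. That list can score well and confirm well while consisting almost entirely of self-pairs, so follow these steps.

1. Count self-pairs in each model's top list, because overall scores conceal them. If all lists contain few, top-list precision needs little correction.
2. Where they are common, remove self-pairs and training pairs from the candidates, and self-interactions from the held-out positives. Take new top lists and recompute precision and precision-recall area, since only a lead that survives shows better partner finding.
3. Compare self-pair predictions separately with random self-pairs and self-pairs ranked by training interaction count, because a model may have real skill there.
4. Check the remaining predictions against a baseline that multiplies the two proteins' interaction counts, to see whether the model does more than favor hubs.
5. Plan to report positives/(positives + negatives) by pair type, because confirmed homodimers do not validate partner finding.
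6. Fill the plates from the masked ranking, your best bet for partners, and include positive and random reference pairs.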